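An enzymologist would naturally assume that purified enzyme is all working enzyme. Yet I read that a hard-to-fold protein can show different turnover rates depending on how bacteria made it. Misfolded molecules probably count toward its concentration while doing little. My takeaway is that a bulk measurement can include things that don't belong under its label.

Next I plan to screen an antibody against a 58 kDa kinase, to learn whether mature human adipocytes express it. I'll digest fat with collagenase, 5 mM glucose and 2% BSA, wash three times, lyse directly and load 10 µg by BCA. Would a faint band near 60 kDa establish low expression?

My "10 µg" is another bulk figure, and whatever else responds will pad it. Albumin would dilute my cellular protein much as misfolded molecules may dilute active enzyme, so faintness could just mean underloading. The analogy misses something, though: albumin can bind antibodies nonspecifically at 60–65 kDa. I couldn't even claim that the kinase was present.

Three washes won't reliably get rid of BSA, so I'll drop it from every buffer, starting with the digest. There is only slight evidence that yield is unharmed. I'll therefore split the first biopsy, isolate with and without BSA, compare yields and probe for albumin. I'll pursue the band only if it survives in the BSA-free half.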